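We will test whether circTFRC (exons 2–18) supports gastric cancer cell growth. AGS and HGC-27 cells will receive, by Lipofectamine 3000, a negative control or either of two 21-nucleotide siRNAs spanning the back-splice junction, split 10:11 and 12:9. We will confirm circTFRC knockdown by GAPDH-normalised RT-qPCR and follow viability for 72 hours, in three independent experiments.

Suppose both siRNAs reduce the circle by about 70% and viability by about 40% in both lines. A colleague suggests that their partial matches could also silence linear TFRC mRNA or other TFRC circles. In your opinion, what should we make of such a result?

The important detail is how the siRNAs divide across the junction. Each half matches linear TFRC, and because the transferrin receptor supplies iron for proliferation, silencing it could plausibly reduce viability.

However, these designs offer the linear mRNA only about 9–12 contiguous matching bases. Efficient Argonaute 2 cleavage needs pairing through the seed, across the central cleavage site and several bases beyond it, which half of a junction does not provide. A lopsided split such as 16:5 would be more troubling. Other TFRC circles that use only one of these splice sites likewise offer only a half match.

A seed match can cause microRNA-like repression without cleavage, but this works mainly in 3′ UTRs. The matches here lie in exons 2 and 18, upstream of the TFRC 3′ UTR, where repression is generally weak. The two-base offset also gives the siRNAs different seeds, so equal effects through unrelated seed targets in both lines would be a considerable coincidence.

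I therefore think the colleague's explanation is unlikely. Running linear TFRC primers on the existing cDNA would document specificity cheaply, but I would not expect direct silencing. Two balanced junction siRNAs, each giving about 70% knockdown and 40% lower viability across two lines and three experiments, are good evidence that circTFRC supports the growth or survival of these gastric cancer cells in culture.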